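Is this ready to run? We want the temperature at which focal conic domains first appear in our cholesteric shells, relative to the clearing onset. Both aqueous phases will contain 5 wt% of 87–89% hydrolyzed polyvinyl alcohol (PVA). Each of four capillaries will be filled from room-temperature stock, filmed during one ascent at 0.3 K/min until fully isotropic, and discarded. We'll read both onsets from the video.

You're taking a stabilized interface across a phase boundary, and a coating that holds on the way out may fail on the way back. With this PVA, expect shells to burst within seconds of cooling into the cholesteric phase, perhaps because the reordering liquid ejects acetate groups and leaves uncovered spots. Anyone needing the shells afterwards should use a grade that is at least 98% hydrolyzed.

For that to spoil a result, though, something must be measured during or after cooling. Both of your temperatures will already be on video, and every run starts with fresh shells. Breakage in the waste container can't change either number. A highly hydrolyzed grade would also largely or entirely remove the anchoring switch that you want to measure.

Go ahead as written, and report (Tt − Tc)/Tc in kelvin, where Tt is the texture onset and Tc the clearing onset.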